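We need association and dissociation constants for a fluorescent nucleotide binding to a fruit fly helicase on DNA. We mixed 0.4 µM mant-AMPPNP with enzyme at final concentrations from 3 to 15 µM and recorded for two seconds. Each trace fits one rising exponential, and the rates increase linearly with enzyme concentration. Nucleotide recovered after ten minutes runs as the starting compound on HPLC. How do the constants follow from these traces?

Fluorescence above the free-nucleotide baseline sums each bound fraction times its enhancement: F = fT × ΔFT + fD × ΔFD, for triphosphate and diphosphate. When cleavage yields weakly held diphosphate, its departure can cancel a conformational rise. Here the nucleotide remains intact, so no diphosphate forms and its affinity is irrelevant.

With excess enzyme, dfT/dt = kon[E](1 − fT) − koff × fT. Integration gives one exponential with kobs = kon[E] + koff. Fit the usual straight line, taking kon from its slope, koff from its intercept and Kd as koff/kon.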